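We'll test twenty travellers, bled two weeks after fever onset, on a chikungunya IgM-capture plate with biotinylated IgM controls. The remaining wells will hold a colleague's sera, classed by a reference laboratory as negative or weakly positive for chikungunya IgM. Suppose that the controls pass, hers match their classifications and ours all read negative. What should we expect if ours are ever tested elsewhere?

A set of negatives backed by prelabelled controls does invite a question, because such controls can't report on steps they skip. Biotinylated IgM gives colour even when failed antigen or detection antibody makes true positives disappear.

For that failure to stay hidden, though, nothing known to be positive on the plate can depend on those reagents. Your colleague's positive sera depend on both. If they read positive, the whole chain worked in that run, and well enough to detect weak samples.

Expect another validated assay to agree, apart from the occasional discrepancy between methods. Score the plate according to the insert and report your travellers as IgM-negative.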